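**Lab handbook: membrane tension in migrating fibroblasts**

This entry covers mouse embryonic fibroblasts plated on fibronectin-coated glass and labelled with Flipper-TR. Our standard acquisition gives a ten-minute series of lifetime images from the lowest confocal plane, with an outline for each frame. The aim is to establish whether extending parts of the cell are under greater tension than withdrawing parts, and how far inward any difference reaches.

1. Also image the plasma membrane 3 µm higher to measure the top-bottom offset. Adhered membrane reads about 0.25 ns below free membrane, giving every edge a 1–2 µm rim that inflates edge-minus-interior values.
2. Separate advancing, quiet and retracting sectors at ±0.2 µm/min, because pooling blurs their profiles.
3. Bin lifetime inward to at least 10 µm, since protrusion gradients extend past 5 µm.
4. Repeat with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Arresting actin leaves the rim, whose width is where this profile flattens.
5. Subtract the arrested profile from the untreated one at each distance to isolate actin's contribution. Match shapes, preferably with micropatterns. Without matched controls, fit only beyond 2 µm.
6. Compare slopes and absolute lifetimes past the rim. A long, roughly linear decline indicates protrusive tension, while retracting edges should plateau. Expect weaker slopes in slow cells.
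7. Confirm that 85 µM CK-666 weakens the gradient, to test for branched actin.
8. Report nanoseconds unless calibrated, because lipid composition also changes lifetime.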